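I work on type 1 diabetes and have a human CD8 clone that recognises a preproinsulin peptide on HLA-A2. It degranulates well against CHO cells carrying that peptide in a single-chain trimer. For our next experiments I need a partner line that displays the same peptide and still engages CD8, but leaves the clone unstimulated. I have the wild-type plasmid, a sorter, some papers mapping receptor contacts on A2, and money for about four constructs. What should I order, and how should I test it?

Make V152E your first order. This changes valine 152 in the α2 helix to glutamate. Count from the first residue of the mature heavy chain, ignoring the leader, peptide, linkers and β2-microglobulin.

Your papers will probably point towards K66A, but hotspots mapped with other peptides transfer unreliably. T cells are so sensitive that a weakened ligand often still activates them. K66A can also reduce surface expression despite the tether, leaving you with a control that is both active and underexpressed. V152E can remove recognition while sparing expression and CD8 function.

1. Build V152E and two other helix substitutions, each in the preproinsulin trimer. Only the cognate peptide can reveal loss of recognition. Skip D227K/T228A, which removes CD8 binding and can stimulate again when other A2 molecules on the cell supply it.
2. Transfect CHO cells transiently, with wild-type and untransfected cells alongside.
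3. Add your clone for about three hours and stain for CD107a, IFN-γ and TNF. Keep a mutant only if all three fall to the untransfected background.
4. Sort stable clones with high A2 levels matched to wild type, and repeat the assay. If you check peptide display with a TCR-like antibody, include an irrelevant-peptide trimer, because these antibodies can cross-react at high density.
5. Spend your fourth construct on the successful mutation in a nonstimulatory trimer. Coexpress it with a little wild-type preproinsulin trimer. A stronger response than that amount of agonist gives alone indicates preserved CD8 function.

Support for V152E extends to just two specificities in CHO cells and rests on activation rather than binding, so your own screen decides the matter. Residue 152 also borders the groove and may alter the peptide's conformation. Finally, keep agonist off your finished control line, since the mutant can enhance responses to it.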